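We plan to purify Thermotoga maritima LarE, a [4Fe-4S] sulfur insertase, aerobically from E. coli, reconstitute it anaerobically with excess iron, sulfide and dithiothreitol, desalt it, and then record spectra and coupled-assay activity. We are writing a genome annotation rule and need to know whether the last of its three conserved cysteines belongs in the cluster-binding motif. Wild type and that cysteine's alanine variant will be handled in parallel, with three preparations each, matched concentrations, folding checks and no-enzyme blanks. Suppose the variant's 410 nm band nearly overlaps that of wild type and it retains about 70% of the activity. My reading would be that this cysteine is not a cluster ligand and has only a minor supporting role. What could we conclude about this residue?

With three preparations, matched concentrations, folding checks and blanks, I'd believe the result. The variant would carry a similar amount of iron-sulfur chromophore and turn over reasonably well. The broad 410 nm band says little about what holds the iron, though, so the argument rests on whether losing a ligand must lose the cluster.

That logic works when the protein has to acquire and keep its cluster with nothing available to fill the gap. Here, we only look after supplying excess iron, sulfide and dithiothreitol. Alanine leaves a cavity that a small outside ligand might occupy, and desalting needn't remove one that is bound to iron. Two cysteines plus that substitute could plausibly hold a working cluster with much the same spectrum. A repaired site and the loss of a minor supporting residue could therefore both give 70% activity and pass the folding checks.

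So I'd want to see the protein before we offer it any repair. I couldn't predict from chemistry alone how much cluster survives purification in air. The little experimental evidence there is for this enzyme suggests that some does, and that a variant lacking one ligand tends to carry roughly half as much as wild type, a gap that reconstitution largely closes. Recording A410/A280 straight after purification, with air exposure matched, would reveal that for the cost of one extra spectrum per preparation.

From the proposed results alone, we could conclude only that this cysteine is dispensable for cluster assembly and most activity after reconstitution. It could still be a ligand, and three conserved cysteines would neatly bind three irons while leaving the fourth for sulfur transfer. I'd keep it provisionally in the motif and add the earlier spectra.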